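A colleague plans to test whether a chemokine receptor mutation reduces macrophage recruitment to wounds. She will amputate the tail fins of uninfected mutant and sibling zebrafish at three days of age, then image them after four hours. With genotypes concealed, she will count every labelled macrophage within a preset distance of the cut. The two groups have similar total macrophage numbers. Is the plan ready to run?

The thing to check in a recruitment assay is whether the scored region includes the place where responding cells collect. This goes wrong in ears injected with *Mycobacterium marinum* at four days of age. Macrophages accumulate around the otic vesicle in the first hours, and a count that stops at its wall overlooks them. In that setting, the surroundings need to be imaged against mock injections before a boundary is chosen.

Her region extends back from a cut edge. It already takes in the tissue beside the wound, and no cavity wall separates arriving cells from counted ones. She has no need for an extra band or a different larval age.

The remaining choices are sound. Four hours after amputation at three days is a suitable time to score, blinding protects the comparison, and similar macrophage totals argue against a simple shortage of cells. She should run the experiment as written, applying the same distance to every larva.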